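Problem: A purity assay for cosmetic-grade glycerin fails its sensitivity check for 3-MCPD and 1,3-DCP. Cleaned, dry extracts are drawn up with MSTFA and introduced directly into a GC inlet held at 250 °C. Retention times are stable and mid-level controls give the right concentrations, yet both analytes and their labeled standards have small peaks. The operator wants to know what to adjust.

Likely cause: The inlet is too hot to retain the reagent. MSTFA boils at roughly 130 °C and is thought to be flushed away before silylation is complete. Controls still pass because the labeled standards lose signal proportionally.

Remedy: Lower the inlet to 100 °C. Use 60 seconds splitless, helium at 1.5 mL/min, a 60 °C starting oven, a deactivated retention gap and a keeper such as propylene carbonate. With a programmable inlet, use a 60 °C start, a 2 °C/s rise to 250 °C and 120 seconds splitless.

Verification: Reports on this fix conflict, and liners differ. Make about four injections at each of several temperatures bracketing 100 °C. Express absolute areas as fractions of an equal injected amount of standard, previously sealed with an equal volume of MSTFA for an hour at 70 °C. Choose by the poorer analyte's yield and scatter, then repeat the low-level matrix spike.

Limits: Expect less than half at constant temperature, and from about half to most of the reference response with the ramp. If conversion must be complete, derivatize in vials at 70 °C for at least 45 minutes.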